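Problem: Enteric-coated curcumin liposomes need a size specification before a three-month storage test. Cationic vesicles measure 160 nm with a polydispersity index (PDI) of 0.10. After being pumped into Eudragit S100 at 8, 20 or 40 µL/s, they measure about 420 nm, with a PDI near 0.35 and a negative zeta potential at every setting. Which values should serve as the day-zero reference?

Action: Test much faster addition before setting the specification. These batches may already contain clusters, in which case the storage test would track aggregates. Three slow rates can agree because they all aggregate similarly. The probable cause is that vesicles entering first become coated and negative, then capture positive vesicles entering later. Rapid addition lets them reverse charge almost together.

1. Record size, PDI and zeta potential for fresh uncoated stock.
2. Add liposomes into excess polymer. Start with 5 mM lipid and an equal volume of 2.5 mg/mL S100 in 100 mM phosphate, pH 8. Stir at 1000 rpm on ice for 30 minutes.
3. Work out addition time as volume divided by rate. Delivering 1 mL takes 25 seconds at 40 µL/s, but only 4 seconds at 250 µL/s.
4. Make replicate batches at one existing rate, at about 250 µL/s and by a single quick injection. This is the deciding comparison. Dismiss rate only if even the injection brings no improvement.
5. If aggregation remains, stir faster, dilute the liposomes or raise their charge. Separately, try polymer concentrations below and above the current one. Too little causes aggregation, but more does not always help.
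6. Select the reproducible condition with the lowest size and PDI relative to the uncoated stock. Expect a good coat to add tens of nanometers with little broadening. Negative zeta potential shows adsorption, but clusters can be negative too.
7. Inspect that preparation by electron microscopy, since a low PDI can conceal some clusters.

Base the day-zero reference on replicate batches made this way, and write the addition time into the procedure. Keep that time short for larger storage batches, provided mixing keeps pace. Evidence for the rate effect is limited to one bench-scale formulation and the optimum is unknown, so step 4 must establish the benefit for yours.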